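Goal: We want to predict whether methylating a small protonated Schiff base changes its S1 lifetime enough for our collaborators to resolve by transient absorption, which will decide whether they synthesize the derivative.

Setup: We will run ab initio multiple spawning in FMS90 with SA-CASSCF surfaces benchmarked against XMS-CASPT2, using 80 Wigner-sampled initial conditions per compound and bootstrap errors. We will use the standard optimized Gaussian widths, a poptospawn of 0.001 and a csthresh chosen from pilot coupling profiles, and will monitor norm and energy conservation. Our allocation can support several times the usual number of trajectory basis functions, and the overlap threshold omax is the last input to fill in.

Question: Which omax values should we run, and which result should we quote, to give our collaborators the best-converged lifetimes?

Population in our simulations can leave S1 only if there is a ground state basis function in the right place to receive it. A rejected spawn therefore looks just like a molecule that failed to decay. If methylation changes how often the wavepacket revisits the coupling region, the two compounds could lose different numbers of spawns, giving us a lifetime difference that is purely numerical.

Our low poptospawn and the pilot choice of csthresh make those two settings unlikely culprits, and the XMS-CASPT2 benchmark addresses the surfaces. Norm and energy conservation offer less comfort here, because a basis that is too small can conserve both perfectly well. The bootstrap will likewise measure sampling error while missing a bias shared by all 80 initial conditions.

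It is tempting to spend our allocation on an omax close to one. As a ceiling on a child's overlap with existing functions, a higher value admits more children, although nearly redundant ones can make the overlap matrix ill conditioned. There is also a risk that our FMS90 version uses the same threshold as the minimum overlap a child must have with its parent. In that case, raising it would eventually reject useful spawns, particularly where the momentum adjustment is large, and lengthen the lifetime. We cannot tell that from the inputs, so we should not assume that the highest value is the best converged.

We should run omax values of 0.5, 0.6, 0.7 and 0.8 for both compounds, reusing each compound's 80 initial conditions so that the comparisons are paired. Before launching, we should read the spawning routine to see which tests use omax, and if it controls both, separate them so that the parent requirement stays fixed while we scan the ceiling.

We should then quote both lifetimes at one common value within the range where neighboring settings agree and the number of accepted spawns has not begun to fall, giving the bootstrap interval on their difference and the spread across that range. If no such range appears, we should report the lifetimes as unconverged. We can be reasonably confident in recommending synthesis only if the difference exceeds both that uncertainty and what our collaborators can resolve.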